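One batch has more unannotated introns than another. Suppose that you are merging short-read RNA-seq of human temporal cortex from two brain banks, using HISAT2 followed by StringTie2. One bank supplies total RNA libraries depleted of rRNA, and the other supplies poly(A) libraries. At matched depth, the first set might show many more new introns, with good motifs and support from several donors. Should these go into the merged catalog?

Counts like these arise in part when HISAT2 reports an intron between two similar repeats lying close together, probably because an unspliced read with a few mismatches scores better in two pieces. In cortex, depleted libraries carry a five- to eightfold larger share of suspect spliced alignments than poly(A) libraries. Good motifs, repeated detection and even an annotation entry do not clear a junction, and changing aligner settings is less effective than screening.

To fix the catalog, go back to the alignments and run EASTR on every sample from both banks. It tests whether 100-base windows at the two splice sites resemble each other, checks their genomic copy number, and removes the suspect alignments. Save what it flags. Reassemble, expecting to lose roughly 5–20% of unannotated introns, and report each bank's flagged fraction beside its new junction count.

If you need a particular flagged intron, realign its reads end-to-end with splicing off. If they fit one repeat copy with few differences, exclude it. If they fit only when spliced and reach unique sequence on both sides, hold it as a candidate, check genomic DNA for a deletion, and look for it in direct RNA reads.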